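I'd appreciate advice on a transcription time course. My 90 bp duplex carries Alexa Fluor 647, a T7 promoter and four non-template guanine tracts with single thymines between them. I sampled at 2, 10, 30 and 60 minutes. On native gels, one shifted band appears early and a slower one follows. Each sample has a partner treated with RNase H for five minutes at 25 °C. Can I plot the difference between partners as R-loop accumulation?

That difference could distort your curve, especially early on. Your first band is probably an R-loop whose displaced strand has folded into a G-quadruplex. With single-thymine loops, much of it may outlast such a gentle digest, and subtraction would discard every survivor. The later species, containing a DNA:RNA hybrid quadruplex, usually digests readily.

At each time, use the untreated sample to calculate 100 × (faster band + slower band) / total lane DNA. Excite the dye directly, and plot the individual species too.

Three controls justify counting them. Transcription with 1 mM ITP and 4 mM GMP in place of GTP should give neither band. Using 7-deaza-GTP and GMP should give only the faster one. Finally, cool some DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. This quadruplex-only marker should run well below both. If the controls conflict, test the surviving band for labelled RNA.

Not every lab sees protection, so run digestion time courses with your enzyme at 25 and 37 °C beside that marker.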